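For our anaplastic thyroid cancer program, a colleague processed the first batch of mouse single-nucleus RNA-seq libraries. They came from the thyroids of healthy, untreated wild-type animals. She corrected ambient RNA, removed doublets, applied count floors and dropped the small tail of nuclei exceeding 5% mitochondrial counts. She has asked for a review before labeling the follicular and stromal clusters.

Her filtering is appropriate. The 5% rule becomes dangerous in necrotic tumors, where death within the tissue can raise mitochondrial fractions across a large share of the cancer cells. Although this program concerns such a cancer, these particular glands came from healthy mice, so there is no dying tumor population to lose. The excluded tail most plausibly reflects material that clung to nuclei during isolation, and admitting it would add noise. She should keep her threshold, record how many nuclei each library lost and go on to label the clusters.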